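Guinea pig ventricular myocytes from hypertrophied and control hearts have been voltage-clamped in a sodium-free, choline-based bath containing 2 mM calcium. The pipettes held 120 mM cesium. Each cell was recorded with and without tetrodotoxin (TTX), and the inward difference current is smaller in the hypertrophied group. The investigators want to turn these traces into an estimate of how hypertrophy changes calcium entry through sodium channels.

Reading the smaller difference as reduced calcium entry assigns to one ion a current carried by two. Take inward current as negative. Sodium channels pass a little cesium as well as calcium, so

I(control) = I(Ca) + I(Cs) + I(background).

With full block and a stable recording, I(TTX) = I(background). Therefore

ΔI = I(control) − I(TTX) = I(Ca) + I(Cs).

Cesium is present only inside, so I(Cs) is positive, and its abundance lets it rival or exceed I(Ca). A smaller inward ΔI could thus mean less calcium influx or more cesium efflux. One equation cannot fix both unknowns.

The outward term scales with the internal cation's permeability times its concentration. Choosing an impermeant cation, N-methyl-D-glucamine (NMDG⁺), sends that term to zero and leaves ΔI = I(Ca). The procedure follows from this.

1. To remove efflux, record both groups with 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA inside. Adjust to pH 7.3 using HCl, with Tris base for overshoot, and admit no cesium, potassium or sodium.
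2. To make calcium the only inward carrier, use 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose outside, at pH 7.4 with HCl. Internal osmolality should be slightly lower.
3. To keep channels available while limiting L-type current, hold at −100 mV and sample −90 to −25 mV at 5 mV intervals.
4. Repeat in at least 10 µM TTX and compare ΔI/capacitance across the voltage range.

The derivation predicts no outward ΔI in any cell over this range, so an exception suggests residual permeant ions or changing background. The current should also survive 100 µM Ni²⁺ and 1 µM verapamil, and inactivate on holding at −50 mV. Check these predictions directly, because experimental support is modest and comes from mouse cells at room temperature.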